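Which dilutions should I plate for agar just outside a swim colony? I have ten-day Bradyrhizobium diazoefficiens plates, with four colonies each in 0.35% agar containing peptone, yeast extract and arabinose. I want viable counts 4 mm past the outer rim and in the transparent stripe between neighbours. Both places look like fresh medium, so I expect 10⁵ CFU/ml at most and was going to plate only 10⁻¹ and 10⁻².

Transparent agar near swimming Bradyrhizobium can be crowded with living cells. Expect roughly 10⁷ CFU/ml at your outer position and 10⁸ in the stripe, so your drops would probably be uncountable.

Guessing a visibility threshold for the rim and assuming a steep exponential decline can leave you 100-fold low. Thin, cloudy agar conceals cells, and some apparently swim ahead without multiplying to full density.

Disperse 100 µl of agar in 900 µl of sterile diluent by vortexing for 30 seconds, shaking for 10 minutes and vortexing again. Spot three 20 µl drops at each total dilution from 10⁻² to 10⁻⁶ and count after about five days. Divide the mean count by 0.02 ml times the total dilution, including that initial tenfold step. You should get around 20 colonies at 10⁻⁴ for the outer sample and at 10⁻⁵ for the stripe.

Take your blank from an uninoculated plate, and sample from the outside inward. These estimates come from just one strain, so run a pilot at several distances, out to your detection limit.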